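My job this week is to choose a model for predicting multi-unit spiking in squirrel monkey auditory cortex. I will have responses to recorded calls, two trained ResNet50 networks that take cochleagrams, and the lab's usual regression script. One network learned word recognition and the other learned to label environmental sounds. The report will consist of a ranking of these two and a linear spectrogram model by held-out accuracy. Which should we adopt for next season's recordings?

Does anything in the script need changing first? This architecture and these sounds would call for care if I were estimating how much training contributes. In a cochleagram ResNet50 predicting squirrel monkey spiking, shuffled trained weights predict worse than a default initialization, especially for calls. Subtracting a shuffled score makes training look too useful, so that question needs a freshly initialized control.

My report, though, only ranks two trained networks and a spectrogram model. No untrained score enters it, and rebuilding a control could not move any of the three.

What I need is an even contest. I'll use the same response bins, time lags and cross-validation folds throughout, choosing ridge penalties and network layers within the training data. The spectrogram entry should be a strong one, so I'll use a cochleagram with 211 filters from 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz.

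I'll run the regressions as usual, rank the three held-out scores, and recommend the best predictor.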